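When you build a leave-one-out GFP sensor into protein fibers, you might expect to strip its priming peptide with acid, wash in ordinary buffer, and restore fluorescence with fresh peptide. With LOO8, which lacks strand 8, fused into Ultrabithorax (Ubx) fibers, that routine fails. Fibers stripped and washed at 0.5 M NaCl regain no significant fluorescence, whereas those treated at 1.0–1.25 M do. At 1.5 M, background is high and indistinguishable from the signal.

The likely reason for the failure is that negative residues around the empty pocket stick to positively charged Ubx and block the peptide, an attraction that salt screens. Salt could instead protect the sensor in acid or help it refold, and the recipe below works either way.

Make fibers from 10% LOO8-Ubx and 90% plain Ubx. Compared with pure fusion fibers, this cuts residual fluorescence after stripping, though the amount varies. Dilution also weakens the signal and does not restore sensing alone. Choose diameters of 10–20 µm, because thick fibers retain more background and very thin ones break.

Include 1.0–1.25 M NaCl in both a 10-minute strip in 0.1 M glycine-HCl at pH 2.0 and three 10-minute phosphate washes at pH 8.0. Which step needs the salt isn't established. Then incubate overnight at 25°C with 120 µM peptide in phosphate buffer containing 0.5 M NaCl. Expect signal-to-noise to rise from about 1 to about 3.

For the best signal-to-noise, combine salt with detergents in 50 mM Tris and 50 mM phosphate, allowing 10 minutes per step. Strip at pH 2.0 with 1.25 M NaCl, 0.1% SDS and 100 mM mercaptoethanol. Wash once at pH 8.75 with 0.3 M NaCl. Then wash twice at pH 7.5 with 1.25 M NaCl, 0.1% CHAPS and 10 mM mercaptoethanol, including 10 mM and then 20 mM imidazole. Expect about 3.5, a small gain that belongs to the whole protocol, since several ingredients change together. With 0.3 M NaCl in the strip and washes, the detergents give no recovery.

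This holds for one stripping and rebinding cycle in these fibers. Performance with repeated cycles, less peptide, real samples, or other sensors and scaffolds isn't established. The usual acid and detergent treatment still suits the related sensor LOO7 on nickel resin. Surface charge isn't an established predictor of trouble, so a benign charge map is no reason to skip testing salt.

For a new construct, try 0.5 and 1.25 M NaCl in the strip and the washes in all four combinations, each with and without fresh peptide. If low salt throughout works, skip the extra salt. Otherwise, keep it in whichever steps lift the signal above the no-peptide control.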